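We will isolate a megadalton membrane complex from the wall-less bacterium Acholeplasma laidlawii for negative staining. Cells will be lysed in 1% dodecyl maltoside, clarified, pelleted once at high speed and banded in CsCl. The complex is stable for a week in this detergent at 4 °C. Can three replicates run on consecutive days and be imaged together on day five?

Ageing of the first sample is the obvious concern, but five days is within its stable period.

The protocol resembles those in which a shielded structure escapes breakdown and contaminates the product. In Gram-negative preparations, peptidoglycan probably survives treatment of intact cells and tethers OmpA-like proteins, so the high-speed pellet is digested with lysozyme and EDTA at 37 °C and spun again. That problem requires a wall. Acholeplasma makes no peptidoglycan, so your schedule needs no room for digestion.

1. Lyse an independent culture on each of days one to three.
2. Clarify, pellet once and run each gradient overnight.
3. Remove the CsCl and store in detergent buffer at 4 °C.
4. Image all three on day five.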